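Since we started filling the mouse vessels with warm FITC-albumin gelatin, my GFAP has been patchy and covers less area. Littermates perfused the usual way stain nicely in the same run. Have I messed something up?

Probably not. Warm FITC-albumin gelatin perfusion can itself make GFAP patchy and reduce its area in mouse brain, and your littermates clear the antibody and staining run. The cause is uncertain, though warm fixative is a suspect. Don't pool filled and unfilled brains, since the loss could pass for lower astrocyte coverage.

Uneven fixation could also contribute. If the gelatin replaced or shortened the PFA perfusion, the brain is relying on slow fixation from the outside. Try PBS, then 30 to 50 mL of unwarmed 4% PFA over five to ten minutes, a brief warm PBS rinse, and finally the gelatin. Chill the head on ice for 15 to 30 minutes, then postfix overnight at 4°C.

Check gelatin temperature too. Overheated gelatin can damage tissue, while gelatin that cools early plugs vessels and blocks any fixative that follows. Aim for 37 to 40°C at the cannula, with warm tubing and gentle pressure. Test any change against normally perfused littermates.

Imaging is the other possibility, because bright FITC can bleed into a neighboring channel and shift an automatic threshold. Scan sequentially, with GFAP in far-red and identical settings for both groups.

To tell these apart, look at the raw GFAP channel alone. Good staining near the brain surface with a weak interior suggests fixation, patches following badly filled or distended vessels suggest the perfusion, and normal-looking astrocytes suggest thresholding. Compare matched regions, since healthy cortical GFAP is naturally patchy.

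For existing sections, try citrate retrieval (pH 6, 80°C, 30 minutes) on spares, though it may spoil the fill and won't rescue underfixation. If the problem persists, perfuse normally and label vessels with CD31 or collagen IV, checking that the outline is continuous. If you need a fill, try a cold-perfused fluorescent dextran-acrylamide cast, which tends to preserve GFAP.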